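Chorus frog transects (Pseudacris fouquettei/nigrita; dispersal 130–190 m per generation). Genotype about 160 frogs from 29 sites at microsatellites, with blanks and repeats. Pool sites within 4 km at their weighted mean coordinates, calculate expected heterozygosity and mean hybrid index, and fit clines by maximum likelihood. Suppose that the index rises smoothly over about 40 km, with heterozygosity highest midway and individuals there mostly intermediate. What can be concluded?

My first concern is the pooling, because 4 km is some 20–30 generations' worth of single dispersal steps, so merged sites need not be one breeding population. Could that manufacture the pattern? A 4 km window covers only a tenth of the transition, and ancestry would differ across it by roughly 0.1–0.2 at the steepest point. Averaging at weighted coordinates should broaden the cline by a few percent at most. The extra expected heterozygosity from that mixing would be around 0.01 or less. To turn a sharp step into a 40 km slope, I would need pools spanning tens of kilometres.

I also wonder whether the central samples simply contain both pure species, which would give an intermediate mean and high expected heterozygosity without interbreeding. But the individual frogs there are mostly intermediate, and pooling cannot change an individual's genotype. Scoring errors are equally unlikely to create such an orderly geographical pattern, given the blanks and repeats.

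I conclude that this is a real, broad hybrid zone, with a transition of about 40 km and a centre dominated by admixed frogs. The heterozygosity peak is what I would expect where two differentiated gene pools mix. The zone spans roughly 200–300 dispersal distances, which argues against a strong barrier from selection against hybrids if that dispersal estimate is representative. These data alone do not distinguish weak selection from long-standing neutral spread or an environmental gradient, nor do they show whether the zone is moving.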